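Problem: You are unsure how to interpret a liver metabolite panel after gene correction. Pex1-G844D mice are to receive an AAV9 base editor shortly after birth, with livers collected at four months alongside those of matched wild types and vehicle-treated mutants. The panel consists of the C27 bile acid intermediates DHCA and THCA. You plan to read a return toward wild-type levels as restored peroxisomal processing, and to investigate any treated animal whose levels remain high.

Check which analytes the decision rests on. A high value misleads after this treatment when the analyte is C26:0-lysophosphatidylcholine. That lipid remains as elevated as in untreated mice for months, in liver as well as plasma, despite near-normal histology and total liver C26:0. It cannot justify a verdict of failure by itself.

This panel measures liver C27 bile acid intermediates, so that difficulty does not apply. Corrected hepatocytes both make and process these compounds, and their liver levels normalize after successful editing. The ordinary interpretation is correct.

Extract weighed liver samples with internal standards, and run all three groups together. Express each intermediate per unit of tissue, and confirm that the vehicle-treated mutants stand clearly above the wild types. Then place each treated animal against those two references.

Where a treated liver remains in the mutant range, take the result seriously. Verify the sample's identity, review the injection record and measure the fraction of alleles corrected. Where the intermediates have fallen to about wild-type levels, report restored bile acid processing and proceed as planned.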